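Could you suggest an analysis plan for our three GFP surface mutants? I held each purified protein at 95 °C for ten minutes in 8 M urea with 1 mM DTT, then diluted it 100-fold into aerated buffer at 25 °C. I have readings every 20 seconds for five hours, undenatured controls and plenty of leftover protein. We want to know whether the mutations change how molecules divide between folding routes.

Recovery traces can include chromophore maturation even when nobody has reduced the chromophore. For GFP, expect roughly 10–20% of the signal at around 0.02 min⁻¹, so treating everything as folding could create false differences between mutants.

1. Fit each corrected trace to three exponentials, leaving the slowest rate free.
2. Repeat each denaturation with 5 mM dithionite, dilute into aerated, dithionite-free buffer, and fit a single reoxidation rate.
3. Wherever a mutant's slowest rate agrees with its own reoxidation rate, list that phase as maturation and normalize the two folding amplitudes to their sum.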